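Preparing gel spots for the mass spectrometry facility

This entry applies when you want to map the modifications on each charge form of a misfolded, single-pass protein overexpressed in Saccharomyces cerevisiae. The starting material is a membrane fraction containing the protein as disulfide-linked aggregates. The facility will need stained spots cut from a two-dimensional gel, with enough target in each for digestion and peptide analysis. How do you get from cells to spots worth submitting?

The amount of protein in a spot depends first on how much dissolves, so keep Triton X-100 away from these membranes. Washes in 1% Triton, including one with high salt, convert such aggregates into larger ones that focusing buffer cannot dissolve. The target then stays in the tube, and no improvement in staining or digestion will recover it.

1. Break the cells without detergent, clear unbroken cells and collect the membranes. Reserve an input sample so that you can judge recovery.

2. Leave the membranes unwashed, because their aggregates dissolve almost completely in that state. Expect more host protein on the gel. If you must reduce it, wash in 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF, which does not enlarge the aggregates.

3. Resuspend thoroughly in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. The DTT is required to break the disulfide links. Do not heat the sample, since hot urea carbamylates proteins and alters both charge and peptide mass.

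4. Spin at 16,000 × g for 45 minutes at 20°C to remove undissolved material. Keep both fractions.

5. Immunoblot equal proportions of input, any washes, extract and pellet in reducing SDS buffer. This shows whether the extract represents most of the target before you pay for its analysis.

6. If you have a resistant, Triton-washed pellet, dissolve it in 4% SDS or 6 M guanidine hydrochloride, with reductant, for other uses. Neither solution can be focused directly, so prepare fresh membranes for spot cutting.

7. Run and blot a small two-dimensional gel of the extract, because a dissolved protein may still focus poorly. The blot also locates the target among the host spots.

8. Once the target resolves, run the preparative gel from the same extract, cut the matching spots and submit them.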